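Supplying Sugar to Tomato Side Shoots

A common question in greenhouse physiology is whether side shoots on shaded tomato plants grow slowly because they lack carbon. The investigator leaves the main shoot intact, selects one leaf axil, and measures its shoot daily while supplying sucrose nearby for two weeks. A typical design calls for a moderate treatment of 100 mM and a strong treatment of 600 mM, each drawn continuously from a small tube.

Concentration determines how the solution should enter. A cotton wick through the stem is suitable up to about 200 mM. Solutions of 300 mM or more can deposit crystals along the fibers, even with precautions against drying. The plant then receives an unknown fraction of the treatment, and an effective dose may appear useless.

The strong treatment is therefore given, undiluted, through the rachis, or main axis of the compound leaf.

1. Prepare sucrose at 205 g/L and secure a filled 1.5 mL tube beside the chosen node.
2. Cut back that node's leaf, sparing the two innermost leaflets.
3. Immerse the cut rachis at once to limit air entry, and refill before it becomes exposed.
4. After seven days, remove a further 0.5 cm and reimmerse the fresh surface.

Because the two routes injure plants differently, each requires an osmotic control, and they should not share a dose-response curve.

These guidelines derive from rose and need a pilot in tomato. To confirm delivery, supply about 3% of the sucrose as ¹³C-sucrose and test the adjoining stem for enrichment over water-fed plants.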